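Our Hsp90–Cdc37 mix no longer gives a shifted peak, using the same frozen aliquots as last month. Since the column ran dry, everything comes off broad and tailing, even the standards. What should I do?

Fix the column first. Broad, tailing standards mean that drying has left air or channels in the bed, which could easily hide your shift. There's no reason yet to blame the aliquots.

1. Purge the pumps and tubing, then reconnect drop to drop.
2. Run 3 to 5 column volumes of thoroughly degassed water at about a quarter of the normal flow, staying within the pressure limit. Degassed 20% ethanol helps shift stubborn air, as does reverse flow if the manual allows it. Keep the liquids at column temperature.
3. Inspect the bed and lower the adaptor onto any gap at the top.
4. Inject 1 to 2% acetone at about 0.5% of the column volume. You want a plate count near specification and asymmetry of roughly 0.8 to 1.5.
5. If it passes, re-equilibrate and rerun the standards, since the old calibration may no longer hold. If cracks or tailing persist after a day of flushing, repack or replace it.

Then run Hsp90, Cdc37 and the mixture at last month's concentrations, with a gel of the fractions. Borrowing a good column is the quickest way to get this answer. If the shift is still missing there, make fresh buffer, check the salt and spin a new aliquot of each protein to check for losses.

Set an air sensor or volume limit for future unattended runs.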